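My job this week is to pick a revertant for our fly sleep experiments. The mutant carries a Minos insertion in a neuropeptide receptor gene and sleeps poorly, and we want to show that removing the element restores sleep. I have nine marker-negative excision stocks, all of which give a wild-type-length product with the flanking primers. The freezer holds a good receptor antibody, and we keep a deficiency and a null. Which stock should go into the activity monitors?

These stocks arose when transposase cut the element out and the cell repaired the break. My PCR checks only the local length afterward. A stock could have intact exons yet lack receptor, wrecking my comparison. That is documented for just one allele, but I can check by staining brains from all nine beside wild type and the null. My revertant must show normal protein and normal sleep. Any stock with reduced staining gets crossed to the deficiency. If it fails to complement, I will sequence the whole gene, introns too, against the parental chromosome.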